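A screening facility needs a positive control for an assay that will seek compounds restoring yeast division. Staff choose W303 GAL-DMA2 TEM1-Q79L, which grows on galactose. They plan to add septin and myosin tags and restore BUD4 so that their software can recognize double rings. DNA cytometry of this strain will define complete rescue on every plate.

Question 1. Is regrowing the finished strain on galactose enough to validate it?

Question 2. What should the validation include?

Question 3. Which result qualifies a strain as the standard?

Answer 1. Checking colonies is customary, but it misses failures of timely division. With BUD4 restored, this strain can proliferate and clear septins while accumulating 4C DNA. Its rescue by cytometry requires the native truncation.

Answer 2. Prepare the parent, each single mutant and the double, with both repaired and truncated BUD4. Establish that DMA2 blocks both backgrounds, then assess septin clearance, myosin constriction, division and growth individually.

Answer 3. Its own 1C peak must return after synchronized release. Compounds may show a different allele dependence, so test hits in both backgrounds.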